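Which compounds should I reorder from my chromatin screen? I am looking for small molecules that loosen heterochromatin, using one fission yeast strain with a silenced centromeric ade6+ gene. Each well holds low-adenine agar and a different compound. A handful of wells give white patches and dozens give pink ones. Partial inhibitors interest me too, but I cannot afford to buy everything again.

Repeat the array without adenine, keeping supplemented wells to expose growth inhibition. Assign four growth levels: strong, intermediate, barely above solvent control and control-like. Reorder all compounds at the first two levels, without demanding paleness or adding a pink allowance.

White patches are useful leads, but pink ones could simply reflect altered pigmentation. Among deletion mutants, growth appears to select partial silencing defects much more cleanly. That advantage is unproven for compounds, so include known silencing inhibitors at partially effective doses and check which readout better separates them from the rest.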